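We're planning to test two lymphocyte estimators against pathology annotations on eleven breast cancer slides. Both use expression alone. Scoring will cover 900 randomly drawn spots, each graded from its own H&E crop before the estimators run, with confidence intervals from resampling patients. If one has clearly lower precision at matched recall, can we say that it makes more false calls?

Best answer. With a human reference, it matters whether "negative" just means "unnoticed". When it does, as with freehand outlines that skip an infiltrate, correct detections are counted as mistakes and the sharper method can finish last.

But that depends on unexamined tissue entering the score by default, and none of yours does. Each of the 900 spots gets its own independent judgement, and the random draw favours neither estimator. An infiltrate elsewhere on the slide counts neither for nor against them.

So yes, read it in the ordinary way. Report that this estimator makes more false positive calls against histological grading, and give the difference with its interval.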